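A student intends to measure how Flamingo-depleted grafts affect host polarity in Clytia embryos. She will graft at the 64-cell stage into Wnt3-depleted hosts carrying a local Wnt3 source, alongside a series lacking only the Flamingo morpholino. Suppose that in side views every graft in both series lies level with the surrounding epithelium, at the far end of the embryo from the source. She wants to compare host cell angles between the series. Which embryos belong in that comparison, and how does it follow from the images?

Most people would begin by scoring every embryo, and here that is correct. To see why, consider what can set a host cell's direction.

First, the Wnt source establishes an axis. Basal bodies sit orally, so subtracting their coordinates from the apical centroid's and taking atan2(Δy, Δx) gives an aboral direction. Both series share this baseline.

Second, a poorly integrated graft can form a protruding rosette that acts as an aboral pole, whatever morpholino it carries. Her grafts are all flush, and well-integrated grafts do not reorient the host by themselves, so this contribution drops out.

Third, Flamingo knockdown reverses aboral neighbours while sparing oral and lateral ones. That response is absent near the Wnt source, but all her grafts are distant, so every embryo is informative.

The remaining difference between the series is therefore the knockdown. She should treat offsets below 1 µm as unpolarised and compare circular means on the oral, lateral and aboral sides, with embryos as replicates. Every embryo goes into the comparison.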